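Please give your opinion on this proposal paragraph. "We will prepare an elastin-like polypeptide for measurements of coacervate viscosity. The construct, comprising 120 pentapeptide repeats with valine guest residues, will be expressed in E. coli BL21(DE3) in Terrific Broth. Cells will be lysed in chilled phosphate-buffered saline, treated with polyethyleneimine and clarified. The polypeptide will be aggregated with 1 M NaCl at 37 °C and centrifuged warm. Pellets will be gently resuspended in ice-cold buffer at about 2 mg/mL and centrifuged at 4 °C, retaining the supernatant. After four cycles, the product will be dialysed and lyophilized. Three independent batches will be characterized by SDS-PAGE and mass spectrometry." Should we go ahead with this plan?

This purification selects for material that pellets when warm and salty and redissolves when cold, so it depends on where the transition temperature falls at each step. For 120 valine repeats, about 50 kDa, I would expect roughly 25 to 30 °C in saline at the stated concentration. Chilled lysis should keep the product soluble, while 1 M NaCl should lower the transition by roughly ten to twenty degrees, putting 37 °C comfortably above it.

One risk is losing product in the cold spin because carried-over salt or high concentration keeps it condensed. Resuspending at 2 mg/mL, about 40 µM, greatly dilutes the salt in the pellet and should leave a wide margin at 4 °C. The correct fraction is retained.

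Contaminants could also form a warm pellet, even if nothing had been expressed. However, denatured host proteins generally do not redissolve on cooling, so four cycles should remove them, and the mass spectrum will establish identity. Nucleic acids and polyethyleneimine could affect viscosity without showing clearly on a protein gel. The former are largely precipitated at the start, while this essentially uncharged polypeptide has little reason to carry either through repeated high-salt separations. Dialysis then removes the salt that would otherwise shift phase behaviour and inflate the dry weight.

Finally, repetitive genes can lose repeats, and these polypeptides can stain weakly and migrate anomalously. Intact mass resolves that ambiguity, since each missing repeat removes about 409 Da, and the gel remains useful for spotting host proteins, which stain readily.

None of these risks looks substantial under the stated conditions. I am fairly confident that the procedure will give material suitable for viscosity measurements, and I would go ahead as planned.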